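How can you add plenty of a reagent and still have too little? Ask someone modifying the inward side of a membrane transporter. Outside the cell the reagent is abundant, but so little crosses that its effect looks feeble. Open the membrane with detergent, and the full effect appears.

Or ask someone digesting protein clumped on beads. An enzyme can have all night at room temperature and still reveal fewer proteins than a brief hot protocol, possibly because it never gets inside. Neither quantity nor time guarantees contact.

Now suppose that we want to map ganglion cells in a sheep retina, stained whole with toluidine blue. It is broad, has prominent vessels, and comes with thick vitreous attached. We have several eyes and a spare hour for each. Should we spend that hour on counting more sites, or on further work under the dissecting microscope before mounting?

Our dye stands in for the reagent or enzyme, and the gel for the membrane or clump. Wherever gel remains, we may overlook cells and credit the sheep with poorer vision than it has. Counting more unstained places won't help.

I would dissect. In fish stained with cresyl violet, thick vitreous can grip most tightly along the central meridian. It weakens staining, and probably makes a continuous streak look patchy, with a peak two to three times too low and a normal periphery. With another animal and dye, I can only suspect the same, so let's check. Clear the gel without scraping the cells, and compare central with peripheral staining. If the streak region is pale, prepare another eye more thoroughly, which should fill any false gaps. Report topography or acuity only once the staining is even.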